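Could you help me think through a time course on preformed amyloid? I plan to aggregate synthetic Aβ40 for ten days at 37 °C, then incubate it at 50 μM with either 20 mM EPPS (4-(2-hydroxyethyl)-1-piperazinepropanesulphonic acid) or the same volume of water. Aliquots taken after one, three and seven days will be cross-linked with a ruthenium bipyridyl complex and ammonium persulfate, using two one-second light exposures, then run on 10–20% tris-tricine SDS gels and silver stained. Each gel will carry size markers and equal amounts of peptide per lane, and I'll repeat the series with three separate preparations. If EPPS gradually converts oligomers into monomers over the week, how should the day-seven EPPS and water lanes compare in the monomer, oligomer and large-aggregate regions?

Photochemical cross-linking is incomplete, so SDS can release unlinked Aβ40 from aggregates and inflate the monomer band. However, both samples meet the same SDS, and covalently linked oligomers survive it. That shared background would not produce a shift that grows over a week only with EPPS.

At day seven, the EPPS lane should therefore show a stronger monomer band near 4.3 kDa and fainter dimer, trimer and higher oligomer bands, with the contrast greater than on days one and three. The water lane should retain its oligomer ladder and the large material near the well. That upper region will also fade with EPPS if the large aggregates shed peptide as oligomers are depleted.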